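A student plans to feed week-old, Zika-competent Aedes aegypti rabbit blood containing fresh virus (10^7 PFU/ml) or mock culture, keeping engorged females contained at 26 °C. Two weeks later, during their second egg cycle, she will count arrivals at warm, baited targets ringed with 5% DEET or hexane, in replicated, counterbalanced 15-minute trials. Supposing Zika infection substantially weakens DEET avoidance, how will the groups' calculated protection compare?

A female in the virus group first takes a few microlitres of blood, containing roughly tens of thousands of infectious particles. The infection could fail to establish, leaving the groups effectively alike, but most females would have to escape it to hide a substantial effect. Fresh virus at 10^7 PFU/ml, a competent strain and selection of engorged females make that unlikely. Two weeks at 26 °C then gives the virus time to leave the midgut and reach the head in most infected females, and infection persists for life. If, for illustration, 80% carried a disseminated infection, roughly 80% of the full effect would remain.

Her reproductive state also matters, because a recently fed or gravid female is less inclined to seek a host. Testing shortly after a second meal could therefore reduce arrivals. However, both groups share the same age and feeding history, and protection is calculated from the females that do respond. Reduced motivation would mainly cost precision, and would defeat the comparison only if arrivals became very scarce, which the hexane counts would make obvious.

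During the trial she encounters warmth and bait at both targets. The hexane evaporates quickly, whereas DEET persists well beyond 15 minutes, so she faces the intended choice while still infected. Protection is one minus the ratio of DEET arrivals to hexane arrivals. A general change in activity scales both counts and largely cancels, while weaker avoidance specifically raises the DEET share.

The Zika-fed group should therefore show lower calculated protection than the mock-fed group. As an illustration, 5 DEET arrivals against 100 hexane arrivals gives 95% protection in mock-fed females, whereas 30 against 100 gives 70% in exposed females. Any uninfected females in the exposed group would narrow the gap somewhat, but a substantial loss of avoidance should remain visible.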